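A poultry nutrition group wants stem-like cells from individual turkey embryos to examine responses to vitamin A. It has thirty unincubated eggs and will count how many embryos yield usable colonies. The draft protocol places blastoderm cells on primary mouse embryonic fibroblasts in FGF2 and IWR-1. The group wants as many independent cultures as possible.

**1. Which choice deserves attention first?**

The feeder does. In such medium, roughly nine in ten chicken embryos fail to give stem-like colonies on primary mouse fibroblasts, whereas most succeed on STO cells. A second WNT inhibitor cannot compensate.

**2. What should the group start with?**

It should use inactivated STO, IWR-1 plus XAV-939, and 4 ng/mL FGF2, planning for only several passages.

**3. Will this transfer to turkeys?**

That is uncertain. The group should try both feeders on spare embryos and compare the fractions forming stem-like colonies.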